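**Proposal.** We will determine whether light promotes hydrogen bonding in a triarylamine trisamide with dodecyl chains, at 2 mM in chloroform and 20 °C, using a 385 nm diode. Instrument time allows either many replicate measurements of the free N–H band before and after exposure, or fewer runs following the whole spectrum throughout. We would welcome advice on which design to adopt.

**Review.** The first design assigns everything consumed to a single consumer. If two are at work, the favoured one gets credit for both, and a blank lacking both reveals nothing. Preparations of yeast respiratory complex I show this: a contaminating enzyme uses the same substrate, NADH, so dead mutants look active despite enzyme-free blanks.

Here the second consumer of free N–H absorbance is photo-oxidation, which no dark sample reproduces. Its reach is surprisingly large, since a few percent of radical cations can alter the spectra of several times as many molecules, probably in mixed-valence aggregates. The first design could therefore deliver a precise increase with little new bonding behind it.

Please adopt the second, and state that free N–H loss gives only a maximum for bonding after exposure. Full spectra let you distinguish stacks, near 3290 and 1655 cm⁻¹, from oxidised species, near 3200 and 1566 cm⁻¹. Compare N–H loss with the time courses of the 1566 cm⁻¹ band, 820 nm absorption and EPR radical content. If they coincide, oxidation may explain it. Reserve any claim of assembly for stack bands that exceed an equally aged dark control, backed by scattering.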